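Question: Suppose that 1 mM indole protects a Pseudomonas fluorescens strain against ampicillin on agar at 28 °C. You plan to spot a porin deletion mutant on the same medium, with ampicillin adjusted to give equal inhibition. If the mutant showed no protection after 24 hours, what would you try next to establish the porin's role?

Model answer: Both strains face a condition known to suit just one. Such comparisons penalise whichever works best elsewhere. Likewise, simple simulations of neural activity look worse than recordings when only highly active moments are analysed, but better when moments are sampled randomly.

Here the indole dose may favour the parent, exaggerating the porin's importance. Mutations can shift the protective dose in Pseudomonas aeruginosa, so the same should be suspected in this species.

I would titrate indole before calling the gene required, using 0, 0.05, 0.1, 0.25, 0.5, 1 and, if tolerated, 2 mM. Each concentration needs its own enclosure and antibiotic-free control. Reproducible protection at any dose would exclude a strict requirement. A flat curve, restored by complementation, would support one within that range.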